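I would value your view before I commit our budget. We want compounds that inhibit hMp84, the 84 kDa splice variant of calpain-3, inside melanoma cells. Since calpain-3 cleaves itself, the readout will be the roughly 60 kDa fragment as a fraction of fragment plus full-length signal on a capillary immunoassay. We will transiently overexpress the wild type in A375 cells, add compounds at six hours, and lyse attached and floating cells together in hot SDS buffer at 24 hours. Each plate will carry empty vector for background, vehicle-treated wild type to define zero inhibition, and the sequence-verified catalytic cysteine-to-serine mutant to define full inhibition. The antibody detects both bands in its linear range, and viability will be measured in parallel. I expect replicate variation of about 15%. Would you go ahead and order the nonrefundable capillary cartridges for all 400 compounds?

Much of your design protects you well. Hot SDS should stop calpain-3 from cutting itself after lysis, collecting floating cells avoids losing those in which the enzyme was most harmful, and the ratio absorbs much of the variation in transfection. Little protein should have accumulated by six hours, so fragment made before dosing is probably minor, and your viability readings will flag toxic compounds.

Your whole scale, though, is the distance between wild type and mutant, and you haven't mentioned measuring it. Sequencing tells you that the mutant lacks its catalytic cysteine. Does that mean it yields no 60 kDa fragment in A375 cells? The regions where calpain-3 cuts itself are exposed and may be open to other proteases, including the ubiquitous calpains or any endogenous calpain-3. Empty vector cannot reveal this, because it supplies no overexpressed substrate. Nor is it certain that this splice variant cleaves itself briskly in these cells. A band of the right size would not tell you which enzyme made it.

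Consider what that does with 15% variation, taken as a proportion of each reading. If the wild type gives a fragment fraction of 0.60 and the mutant 0.05, the gap is about six wild-type standard deviations, and you have a usable screen. If the mutant gives 0.40, the gap is barely two. A compound that halved self-cleavage would then move the reading by about one standard deviation, as dozens of your 400 would by chance. Having the controls on every plate would document that failure, but only after the money was spent.

I wouldn't place the full order yet. Buy enough for a pilot of empty vector, wild type and mutant, with about eight wells each in two independent transfections, using your exact timing and vehicle. I can't predict the outcome confidently, but it is cheap to learn. If the control means are separated by well over three times the sum of their standard deviations, order the rest. Otherwise, the readout needs changing first.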